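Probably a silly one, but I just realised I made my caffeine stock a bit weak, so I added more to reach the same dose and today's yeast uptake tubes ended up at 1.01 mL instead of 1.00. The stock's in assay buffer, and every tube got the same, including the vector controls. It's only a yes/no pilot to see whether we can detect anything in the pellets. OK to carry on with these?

Yes, carry on. The extra 10 µL is only a 1% change, comparable to ordinary pipetting error and far too small to affect a yes/no result. The caffeine dose is right, the buffer is unchanged and your vector controls match. Just note the actual volume, and relabel the stock with its true concentration if you're keeping it.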